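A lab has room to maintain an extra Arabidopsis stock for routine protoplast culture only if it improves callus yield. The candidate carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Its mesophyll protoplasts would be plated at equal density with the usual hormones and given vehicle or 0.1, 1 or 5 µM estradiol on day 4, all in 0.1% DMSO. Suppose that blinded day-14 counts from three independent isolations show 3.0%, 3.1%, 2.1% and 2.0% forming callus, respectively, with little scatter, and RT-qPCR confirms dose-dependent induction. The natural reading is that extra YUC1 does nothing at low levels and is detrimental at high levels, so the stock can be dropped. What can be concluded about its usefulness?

The stock earns its place if it yields more callus than the stock already in use. Equal plating density, matched DMSO, blinded counts and consistent independent isolations make the dose response credible, while RT-qPCR excludes failed transcriptional induction. Adding estradiol on day 4 therefore gives no useful gain at 0.1 µM and reduces yield by about a third at higher doses.

That reduction could reflect excess auxin on top of the usual hormones, or an effect of estradiol or XVE activation itself. The data do not separate these causes, but none would make the higher doses worth using.

The remaining issue is what the 3.0% baseline represents. If the stock were useless, ordinary protoplasts would yield about 3% or more, and induction would add nothing or do harm. However, vehicle-treated cells still carry the transgene, and XVE constructs can have some basal expression, depending on the insertion. A little extra YUC1 might already provide the full benefit. Ordinary protoplasts might then yield, for illustration, 1.5%, while the candidate sits at an optimum near 3%, stays there with slight induction and declines with more.

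Both situations produce the same four numbers, yet they lead to opposite decisions. Dose-dependent induction does not distinguish them, because a rise above vehicle does not show that expression in vehicle is biologically negligible. Every culture is transgenic, so the comparison that determines usefulness has not been made.

The supported conclusion is that day-4 induction at these doses does not improve this line, while the value of the line itself remains unknown. It should be retained for one side-by-side comparison with the routine stock, both without estradiol, using the same replication and blinded counts. It should then be kept if its yield is usefully higher, and dropped otherwise.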